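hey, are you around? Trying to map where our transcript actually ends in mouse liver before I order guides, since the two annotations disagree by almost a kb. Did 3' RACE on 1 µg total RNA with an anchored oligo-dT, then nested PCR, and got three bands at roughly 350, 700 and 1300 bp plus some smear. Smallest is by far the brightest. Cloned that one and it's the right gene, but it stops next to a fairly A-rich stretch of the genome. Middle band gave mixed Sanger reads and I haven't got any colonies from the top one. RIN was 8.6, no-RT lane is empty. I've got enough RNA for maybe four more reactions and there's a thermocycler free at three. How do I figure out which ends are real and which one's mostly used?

Your 350 bp band is probably internal priming, and its brightness means little because PCR favors short products. The 1300 could be the distal annotated end.

1. Before three, check PolyASite and liver RNA-seq coverage. Real ends usually have a poly(A) signal 10 to 30 nt upstream and a coverage drop afterward.
2. At three, reamplify leftover cDNA with nested primers beyond the A-rich stretch, using two-minute extensions. Gel-purify and sequence with internal primers, looking for untemplated tails. This also tests the 700.
3. For usage, compare coding, middle and distal amplicons by qPCR on one DNase-treated, random-primed RT, calibrated against genomic DNA. Similar levels mean the long form dominates.

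Save the remaining RNA for adapter-ligation RACE, which avoids internal priming, if the short end stays ambiguous.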